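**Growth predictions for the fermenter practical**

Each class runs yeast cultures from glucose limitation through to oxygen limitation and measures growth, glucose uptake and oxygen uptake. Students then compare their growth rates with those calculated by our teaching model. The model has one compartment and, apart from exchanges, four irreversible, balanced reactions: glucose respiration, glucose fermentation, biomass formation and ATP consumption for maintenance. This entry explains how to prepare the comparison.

Constrain both uptakes, maximize growth, and use the network as it stands.

1. Enter each culture's measured glucose and oxygen uptake. Glucose alone would give a linear prediction that misses the switch to fermentation.

2. Leave all four reactions open. Some genome-scale models overpredict at high glucose-to-oxygen ratios because of an internal loop, which in Yeast 7 requires blocking the mitochondrial aspartate transporter r_1117. Our model has no mitochondrial transport, and its only ATP-producing reactions consume glucose irreversibly, so there is no such loop to trace.

3. Maximize biomass formation for each culture and plot the result against measured growth. Examine slope and residuals alongside correlation, because a prediction can correlate well and still have the wrong scale.

4. If there is a consistent offset, fit one ATP maintenance value by least squares across the cultures. This is ordinary calibration here, since there is no spurious energy source for it to conceal.

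5. Record that value and any remaining pattern in the residuals, because four reactions can only approximate real metabolism.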